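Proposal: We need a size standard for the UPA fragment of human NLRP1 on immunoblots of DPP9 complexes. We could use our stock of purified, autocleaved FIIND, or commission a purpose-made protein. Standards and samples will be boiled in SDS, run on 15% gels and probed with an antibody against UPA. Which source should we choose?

Review: This counts on an early event, cleavage, to deliver a later one, separation. Early events can flatter, as when cholesterol carries hormone-deficient fly larvae through one moult, probably on residual enzyme activity, without restoring development.

Cleaved FIIND can indeed keep hold of UPA, leaving too little for the ternary DPP9 complex despite convincing coelution. Findings differ between labs, so native reconstitutions need a SEC–MALS check, with and without separately expressed SUMO–UPA.

That retention requires a folded domain, however, and boiling in SDS unfolds it. With the backbone already cut, UPA will migrate by itself near 18 kDa. Use your existing stock, and load it beside the samples as usual.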